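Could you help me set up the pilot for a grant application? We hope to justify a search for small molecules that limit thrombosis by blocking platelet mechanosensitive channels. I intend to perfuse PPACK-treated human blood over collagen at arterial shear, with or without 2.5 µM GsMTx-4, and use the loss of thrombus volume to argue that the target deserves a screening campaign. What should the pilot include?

Run four arms from every donor before committing to that target: vehicle, 2.5 µM GsMTx-4, 1 µM NF449 and the drugs together. NF449 antagonises P2X1, which promotes thrombus growth. GsMTx-4 also weakens P2X1 calcium responses in washed platelets, by around 40%, so your planned comparison might oversell mechanosensitive channels.

Express the peptide's reduction against vehicle as its total effect, and the combination's reduction against NF449 alone as action beyond P2X1. Put both in the application with their denominators, and argue for the screen if a substantial reduction persists with NF449 present.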